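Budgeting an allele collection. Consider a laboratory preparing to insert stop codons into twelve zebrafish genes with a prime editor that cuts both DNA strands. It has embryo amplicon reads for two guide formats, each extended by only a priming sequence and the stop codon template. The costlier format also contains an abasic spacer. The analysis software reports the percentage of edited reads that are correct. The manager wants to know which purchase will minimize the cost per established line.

The cost of a line depends heavily on how many animals must be raised and screened. Those animals carry unedited alleles too, which the reported percentage omits. Convert it first:

Yield = correct fraction of edited reads × edited fraction of all reads.

An abasic spacer suppresses products containing copied scaffold, so the first factor can climb as the second falls. Although the spacer boosts exact insertion in cultured human cells, it brings no clear boost in zebrafish embryos. A budget based on the cleaner profile would therefore provide too few fish.

The better investment is usually a third format, a pegRNA with a homology arm of about 13 nt directly after the scaffold. The arm probably pairs with DNA beyond the break and sets the junction that end joining often spoils. Expect several times the yield.

Because experience extends to few genes, and a slight spacer benefit is possible, sequence around ten separate embryos for each design. Purchase according to yield, then revise screening costs once offspring sequences reveal actual transmission.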